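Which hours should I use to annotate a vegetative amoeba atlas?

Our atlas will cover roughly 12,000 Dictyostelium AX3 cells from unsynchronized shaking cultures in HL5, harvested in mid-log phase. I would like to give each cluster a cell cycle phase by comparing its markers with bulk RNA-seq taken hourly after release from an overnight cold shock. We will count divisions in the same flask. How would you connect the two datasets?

Cytokinesis markers from cells like yours are enriched for genes that peak 5–7 h after release, ahead of the second division, whereas growth markers match about 3 h. The first division, at 2–3 h, can therefore be a poor M/S anchor despite its better synchrony. Take 5–7 h as your initial late-G2/M/S reference and 3 h as growth.

Display your markers, known mitotic genes and ribosomal protein genes next to the hourly counts. Assign each gene to its peak hour and test the overlap with each cluster's markers using a hypergeometric test. The later match should carry mitosis or cytokinesis terms, and the 3 h match should carry translation terms. Then validate with cells staged by PCNA reporter and time since division.

Is this guaranteed to work? No. The windows are usable, but they haven't been shown to outperform others, and the 3 h peak might partly reflect rewarming.

If cytokinesis markers rise comparably before both divisions, use the first run-up too. If they favor the second and ribosomal genes peak near the first, annotate with 5–7 h against 3 h.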